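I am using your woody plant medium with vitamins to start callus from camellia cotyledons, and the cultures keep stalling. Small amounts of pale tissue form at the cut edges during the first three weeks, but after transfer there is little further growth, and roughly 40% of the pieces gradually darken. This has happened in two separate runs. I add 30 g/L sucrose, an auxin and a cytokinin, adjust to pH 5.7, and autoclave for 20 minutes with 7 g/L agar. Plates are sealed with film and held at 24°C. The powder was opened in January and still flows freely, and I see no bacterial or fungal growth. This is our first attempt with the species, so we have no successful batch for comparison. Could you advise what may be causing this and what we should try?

The likeliest cause is a hormone combination that starts wound callus but cannot sustain it, compounded by phenolic browning, to which camellia is prone. Your preparation sounds correct, and nothing you describe suggests spoiled powder. Without knowing your hormones or lighting, I would work through these in order.

1. The hormone balance may be wrong. Try 1 to 2 mg/L 2,4-D with 0.5 mg/L BA or kinetin for callus growth, or 1 to 2 mg/L BA with 0.2 to 0.5 mg/L NAA if you want regeneration. Avoid IAA, which breaks down readily. Tissue that stays pale but static points to this cause.

2. Transfer may be triggering browning. Move the whole explant without recutting, and leave the callus attached until it is 5 to 10 mm across. Culture in darkness, transfer every two to three weeks, and add 0.5 to 1 g/L PVP. Darkening that starts at wounds and stains the agar points here. Avoid charcoal initially, because it also binds hormones.

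3. The medium may be too lean. Woody plant medium has about a quarter of the nitrogen in MS, which is widely used for camellia cotyledons, so a direct comparison is worthwhile.

4. The seed may be too old or dry. Camellia seed tolerates drying poorly, so use fresh seed and cut pieces of 5 to 10 mm, including the end nearest the embryo axis.

For the next run, compare woody plant medium and MS, each with your current hormones and with 2 mg/L 2,4-D plus 0.5 mg/L BA. Use about 20 pieces per treatment over four plates, spreading each seed across treatments, with darkness and PVP throughout. Score growth and browning at six to eight weeks, as camellia is slow.

If all four stall, switch to immature cotyledons or another seed parent. Check darkened pieces under a dissecting microscope before discarding them, because camellia can form somatic embryos directly on cotyledons with very little callus.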